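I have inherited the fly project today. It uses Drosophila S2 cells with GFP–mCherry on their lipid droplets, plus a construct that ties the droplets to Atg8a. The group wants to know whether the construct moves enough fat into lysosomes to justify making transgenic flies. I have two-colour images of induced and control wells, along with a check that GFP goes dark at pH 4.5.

Normally I would count red-only droplets, but lipid loading can blunt lysosomal acidification, leaving delivered droplets green just where the construct works best. Imposing pH 4.5 only tests the fluorophore. I need tagged Lamp1 and a spectrally separate lipid stain to find enclosed droplets in three dimensions. For each condition, I will ask what share of those score red-only, and trust enclosure if few do. I will also measure surface Lamp1 and medium triglyceride, since expelled droplets escape both counts. The evidence may not transfer to flies, so these checks must decide.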